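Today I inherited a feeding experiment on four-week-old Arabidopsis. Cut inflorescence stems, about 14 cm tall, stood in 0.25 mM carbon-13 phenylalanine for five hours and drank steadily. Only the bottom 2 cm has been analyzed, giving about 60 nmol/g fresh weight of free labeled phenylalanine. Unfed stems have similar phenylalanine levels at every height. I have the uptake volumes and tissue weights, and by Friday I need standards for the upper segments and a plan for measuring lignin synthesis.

I should center the upper-stem standards near 3 nmol/g, one-twentieth of the basal value, and span roughly 0.15–100. Free label above the first 2 cm is likely to be 20–30 times lower than at the base. The base meets the feed first, is actively lignifying, and probably strips phenylalanine from the xylem. Steady drinking and uniform native pools do not show that label spreads evenly.

I could multiply uptake rate by time and concentration, subtract estimated consumption, and spread the remainder over the stem. But that product is only a ceiling. Feeding appears to speed lignification, so an unfed rate subtracts too little, and untraced label need not be free phenylalanine. I could end up a hundredfold too high.

My working order is as follows.

1. I will cut fresh stems under water, keep their cauline leaves, feed in Murashige and Skoog medium, and rinse the harvested pieces.
2. I will measure labeled and unlabeled pools in consecutive 2 cm segments, assaying leaves, flowers and siliques separately.
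3. I will adjust the standards against a pilot upper extract and cover unlabeled phenylalanine at tens of nmol/g.
4. For flux, I will pool about ten basal 2 cm segments per replicate, since whole stems dilute the signal and mix labeling states.
5. I will fit labeled lignin monomers against time and multiply the slope by our own ratio of total lignin to released monomers, because cleavage frees only some subunits.
6. At each time I will check pool sizes and enrichment, labeled/(labeled + unlabeled). Enrichment can level off while pools still grow.
7. I will compare rates and monomer ratios across doses before calling any flux native.

Basal capture is an inference, and the twentyfold figure rests on limited evidence. Our dose and timing could shift it, so the pilot decides the final range.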